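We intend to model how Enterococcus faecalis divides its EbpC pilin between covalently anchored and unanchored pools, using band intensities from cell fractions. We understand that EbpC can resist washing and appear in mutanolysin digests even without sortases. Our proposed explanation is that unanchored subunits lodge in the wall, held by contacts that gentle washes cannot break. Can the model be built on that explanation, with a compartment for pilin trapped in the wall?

**Working assumption.** Tight binding or trapping is the likely explanation, but it is not established. Protein held at the membrane or inside the cell could also escape during digestion. The model therefore cannot treat the location as known. Under either explanation, counting the whole digest band as anchored is unjustified, and a sortase-null comparison is required.

**Strains.** We will grow wild-type OG1RF beside ΔbpsΔsrtA and harvest both in exponential phase, where mostly monomeric EbpC in the mutant is known to give the misleading pattern. This pairing is the essential part of the design. Deleting srtA alone would leave the pilus sortase active.

**Fractions.** After collecting the medium, we will treat separate cell aliquots with:

- 0.5% SDS at 25 °C for 90 minutes
- 1 M LiCl at 42 °C for one hour
- buffer alone
- mutanolysin in 0.5 M sucrose with protease inhibitors

LiCl can release protein that SDS misses. We will not attribute such a difference to the reagent, because time and temperature also differ.

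**Quality checks.** All fractions from both strains will be blotted together at equal cell equivalents, calculated as optical density multiplied by culture volume. A known wash-extractable protein will verify the washes, and a cytoplasmic marker will detect lysis. Any lysis will be corrected before bands are interpreted.

**Interpretation.** A shift into the mutant's medium or washes will count as support for sortase-dependent anchoring, even if a substantial digest band remains. Material gently washed from intact cells will count as not covalently wall-bound. Matching profiles will leave the bond unresolved. A covalent pool would then require further work, beginning with retention on purified walls after boiling in SDS. Direct proof would take chemical evidence, such as mass spectrometric identification of the peptidoglycan-linked peptide.

**Decision.** The model will use a single compartment for protein that is tightly cell-associated and released by wall digestion. We will not split it into trapped and covalent pools from these intensities.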